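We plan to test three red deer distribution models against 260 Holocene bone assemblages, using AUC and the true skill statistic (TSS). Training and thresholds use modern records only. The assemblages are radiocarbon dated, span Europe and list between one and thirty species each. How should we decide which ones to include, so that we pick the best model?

Circularity is the usual worry, but your fossils play no part in training. I'd look harder at the inclusion rule, since admitting sites by quality also selects places.

When whatever earns a sample its place is linked to the property being measured, the survivors misrepresent the whole. In digesting early rhesus placenta, stopping soon to avoid contamination sacrifices the purest epithelial cells, possibly because surface material comes off first.

Your tempting precaution is to drop short species lists. If the long lists cluster where the models predict deer, you would lose correctly predicted absences along with missed presences, and might blame the models for the result.

Such filtering can lower specificity, TSS and AUC while raising sensitivity and precision. The evidence is thin and concerns an antelope, so check for deer: compare the share of poor and rich sites predicted suitable, separately for presences and absences. A higher share at rich absences means specificity will fall. Score all sites first, then raise the minimum one species at a time to about five or ten, stopping if either class gets scarce. Prefer the model that leads across cutoffs.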